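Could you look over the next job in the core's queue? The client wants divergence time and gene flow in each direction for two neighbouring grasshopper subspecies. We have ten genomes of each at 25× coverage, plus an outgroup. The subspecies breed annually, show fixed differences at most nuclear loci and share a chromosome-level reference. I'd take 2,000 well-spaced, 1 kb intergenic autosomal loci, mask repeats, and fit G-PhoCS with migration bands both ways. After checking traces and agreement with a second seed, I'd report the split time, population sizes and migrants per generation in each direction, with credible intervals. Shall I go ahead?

The two subspecies are well matched in sample size and depth, so unequal genotype quality is unlikely to create a false direction of gene flow. The reference could favour whichever is closer to it, but at 25× in repeat-masked sequence I would expect little allele loss between subspecies. The outgroup is more exposed, because its most divergent reads may fail to map and shorten its branch. That would matter most if you dated the split from an assumed outgroup age. With the usual scaling by mutation rate, the effect should be small beside the uncertainty in that rate, and annual breeding settles the generation time. Migrants per generation do not depend on that scaling.

A very recent split would be more troubling, since shared ancestral variation and migration can then be hard to separate. Fixed differences at most loci argue against that here. Lineages have largely sorted, so an introgressed haplotype should stand out as unusually similar to the other subspecies. Migration may prove low, with intervals approaching zero, but that would still answer the client's question.

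Recombination within loci and linked selection could distort the estimates, although short, well-spaced intergenic loci are a reasonable defence against both. Using autosomes also avoids mixing in the X, with its different population size and single copy in males. G-PhoCS does assume constant migration along each band, so the rates will be long-term averages and cannot establish whether contact was continuous or recent. The client has not asked for that distinction. Poor mixing remains possible with this many genomes, and your trace checks and second seed are the appropriate way to catch it.

Yes, go ahead as planned. I am fairly confident that the design suits these data, and I see nothing that justifies extra analysis before it runs.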